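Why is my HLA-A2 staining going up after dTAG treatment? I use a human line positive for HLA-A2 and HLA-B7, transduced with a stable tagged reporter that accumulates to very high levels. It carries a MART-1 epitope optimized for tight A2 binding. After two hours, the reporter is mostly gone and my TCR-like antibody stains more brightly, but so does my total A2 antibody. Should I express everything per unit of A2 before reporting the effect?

The telling detail is that you destroyed a large stockpile of a tight A2 binder within two hours. Class I depends on peptide for efficient export and stability, and that supply can be limiting. Your epitope may be bringing extra A2 to the surface, so dividing by A2 would reduce your apparent induction by however many fold A2 rose.

Use HLA-B7 as the comparison, provided it does not bind your epitope. Choose an allotype-specific antibody, since a pan-class I stain includes A2. Run vehicle and degrader on reporter cells, untransduced cells and cells with untagged reporter, from 30 minutes to a day.

If only A2 rises, and only with degradable reporter, increased peptide supply fits. If untransduced cells respond, the drug has an antigen-independent effect. If both allotypes rise only in reporter cells, consider other epitopes or consequences of reporter loss.

Subtract stained untransduced background from the TCR-like signal, report 100 × (1 − vehicle/treated) as the degrader-dependent percentage, and plot A2 alongside. The precedent comes from one mouse macrophage line, so rely on these controls.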